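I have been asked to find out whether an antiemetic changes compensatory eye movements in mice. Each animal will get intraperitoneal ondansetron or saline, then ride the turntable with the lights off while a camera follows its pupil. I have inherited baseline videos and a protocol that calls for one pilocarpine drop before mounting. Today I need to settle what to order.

Will pilocarpine still work after this injection? It can fall short under a systemic muscarinic antagonist such as scopolamine, which blocks its receptors on the iris sphincter. In that case I would add brimonidine/timolol for all groups to reduce the adrenergic pull toward dilation. But ondansetron is a serotonin 5-HT3 antagonist, so the sphincter remains able to respond. Pilocarpine is therefore the only eye drop I need to order. I will give it identically in both groups, calibrate for pupil size as always, and record as planned.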